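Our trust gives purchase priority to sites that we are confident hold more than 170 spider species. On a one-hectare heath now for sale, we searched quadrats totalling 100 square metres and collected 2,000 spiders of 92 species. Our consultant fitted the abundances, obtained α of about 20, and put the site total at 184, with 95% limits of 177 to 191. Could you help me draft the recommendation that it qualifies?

Hold the recommendation. Those limits match Fisher's variance, α ln 2, which disregards your having searched only 1% of the heath.

Use Var ≈ U + (U/α − X + x)² × α/(s/α − x). Here s = 92 species were seen and U = 92 are projected unseen. With n = 2,000 spiders, scaled by area to N = 200,000, x = n/(n + α) and X = N/(N + α).

The standard error becomes about 14, giving 95% limits of roughly 156 to 212, even assuming logseries abundances throughout. That includes 170, so report qualification as unresolved and request more sampling.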